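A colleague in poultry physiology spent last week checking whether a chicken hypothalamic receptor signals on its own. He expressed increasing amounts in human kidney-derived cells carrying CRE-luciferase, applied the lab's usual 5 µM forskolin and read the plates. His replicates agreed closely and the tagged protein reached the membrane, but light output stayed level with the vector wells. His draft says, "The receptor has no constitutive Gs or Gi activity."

Review: The claim goes beyond the data, because simultaneous Gs and Gi activity could produce equally tidy, level readings well within the reporter's range. He should rerun the DNA series without forskolin, where Gs shows best, at 5 µM, and at 50 µM, where Gi shows best, normalizing each to its own vector wells. He should also remove each possible opponent. Stimulation emerging under pertussis toxin would indicate Gs, and inhibition emerging in cells lacking Gαs/olf would indicate Gi. Only if everything stays level, with working controls, should he write "no detectable activity" for these pathways.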